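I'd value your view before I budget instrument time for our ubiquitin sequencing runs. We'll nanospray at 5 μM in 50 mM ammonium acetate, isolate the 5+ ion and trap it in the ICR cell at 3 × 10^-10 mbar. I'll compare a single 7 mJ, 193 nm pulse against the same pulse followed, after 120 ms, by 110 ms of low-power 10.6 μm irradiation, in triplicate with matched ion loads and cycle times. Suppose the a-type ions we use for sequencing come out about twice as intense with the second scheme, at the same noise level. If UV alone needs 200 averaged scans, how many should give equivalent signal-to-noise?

A 193 nm photon deposits enough energy to cleave the backbone directly, which is where your a-type ions come from. Ubiquitin 5+ from ammonium acetate is compact, though, and hydrogen bonds and salt bridges can hold the two pieces together after cleavage, so they still appear at the precursor mass. At your pressure there is almost no collisional cooling, and gentle 10.6 μm heating can shake those pieces apart. A doubling is therefore physically reasonable.

Could the infrared be breaking intact protein itself and padding the yield? Slow heating follows the lowest-energy routes, giving mainly b and y ions and losses of water or ammonia. Some b ions can lose CO to become a ions, but to double your series that minor route would have to rival the ultraviolet yield along the sequence, which is implausible with a short, low-power exposure. Besides, a correctly assigned a ion gives the same sequence information however it was released, so this doesn't affect your budget.

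That leaves the averaging. With random noise, signal-to-noise grows as the signal per scan times the square root of the number of scans. Twice the signal at the same noise therefore needs a quarter as many scans, and 200 divided by 4 is 50. Your ion loads and cycle times are matched, so the extra 230 ms is already accounted for and acquisition time falls by the same factor.

I'd budget about 50 averaged scans per run with the combined scheme. For the triplicate comparison, that is 150 scans against 600 for UV alone.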